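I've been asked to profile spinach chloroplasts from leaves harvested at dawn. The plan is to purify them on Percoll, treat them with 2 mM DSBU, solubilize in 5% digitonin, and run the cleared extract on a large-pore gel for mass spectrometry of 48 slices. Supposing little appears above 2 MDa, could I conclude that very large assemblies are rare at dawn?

I would be tying the sample together before asking it to dissolve. Whatever stabilises a structure can also make it harder to extract, and anything left undissolved looks absent in an analysis of the supernatant.

Arabidopsis chloroplasts become largely resistant to digitonin after DSBU, probably because the crowded thylakoids get linked together. I suspect spinach will too. My large assemblies could be in the pellet while I report that they hardly exist. Dodecyl maltoside is a poor fallback, since in Arabidopsis it recovers little above 2 MDa.

So I couldn't draw that conclusion. I should let the covalent links hold the assemblies and extract with SDS. I'll use 1 mM DSBU, add an equal volume of buffered 2% SDS, leave it for 20 minutes at room temperature, and clear for two minutes at 20,000 × g. The gel gets 0.1% SDS in the cathode buffer and no Coomassie anywhere. To settle it for spinach, I'll compare SDS with digitonin by summed protein intensity and cross-link counts above 2 MDa, including an SDS lane without DSBU.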